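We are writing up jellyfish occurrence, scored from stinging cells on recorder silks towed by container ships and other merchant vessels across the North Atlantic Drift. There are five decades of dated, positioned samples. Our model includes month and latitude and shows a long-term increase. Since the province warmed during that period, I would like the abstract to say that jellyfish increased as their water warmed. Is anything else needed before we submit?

First establish that the sampled water warmed. In this province, tow locations can cool while the region warms, plausibly because routes shift in longitude, which your covariates miss.

Using one gridded product, regress temperature on month, centered latitude and year for your sampled cells and months, binned and weighted like the jellyfish records. Repeat for the entire provincial grid, then compare the year slopes and intervals. Evidence on how widely this happens is thin, so your own comparison matters. If they disagree, report an increase at the tow locations and drop the attribution to regional warming.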